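It is easy to assume that lung cells grown for weeks in chromate must contain more chromium than cells exposed for a day. They can contain much less, despite fresh doses and stunted growth. The cause is unknown, but the pattern is widespread: one effect of a familiar treatment dwindles while another remains conspicuous.

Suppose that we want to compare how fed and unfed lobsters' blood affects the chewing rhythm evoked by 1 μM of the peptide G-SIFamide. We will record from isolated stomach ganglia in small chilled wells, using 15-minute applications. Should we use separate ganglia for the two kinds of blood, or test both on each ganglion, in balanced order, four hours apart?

The second option trusts a repeated dose to act like the original. Chewing activity could fall away as the chromium level does, even with the peptide visibly acting elsewhere. Half the measurements would then be too low, blurring any feeding effect.

In lobsters this remains a suspicion. In the crab Cancer borealis, however, one exposure in blood suppresses later chewing responses for hours, while the peptide still quickens the neighboring pyloric rhythm. Choose separate, randomly assigned ganglia and expose each once. Look for prolonged inferior cardiac neuron bursts, a better marker in crabs than alternating gastric neurons, and confirm that they suit lobsters. Adopt the paired design only if a pilot repeating the strongest treatment reproduces the chewing response itself.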